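A stem piece shaken for days in medium with a little solvent can sprout a shoot with doubled chromosomes, possibly from stress. A doubling drug applied that way deserves credit only for the excess over drug-free, shaken controls.

Mouse blood progenitors can multiply more when given empty lipid-protein carriers, although nobody knows why. A growth signal packed in those carriers must be measured against the empty ones. In both cases, the method of administration is itself a treatment.

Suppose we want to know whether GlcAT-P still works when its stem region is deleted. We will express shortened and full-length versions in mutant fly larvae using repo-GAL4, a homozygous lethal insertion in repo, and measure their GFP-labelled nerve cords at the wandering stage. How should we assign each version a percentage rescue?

A percentage needs a starting point, and one that omits the administration folds its effects into every score. Here the driver stands where the shaking and carriers stood, though its known effect runs against the treatment. A single copy makes the elongated mutant cord nearly 50% longer, probably because it disrupts repo. Scored from plain mutants, a partly active enzyme could receive zero.

That size rests on few animals, so measure the starting point directly. Rear homozygous mutants carrying the same driver chromosome and GFP reporter without an enzyme construct (D), alongside each expressing group (R) and wild types (W). Calculate 100 × (D − R)/(D − W) for each version, and claim activity only where the confidence interval for D − R lies above zero.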